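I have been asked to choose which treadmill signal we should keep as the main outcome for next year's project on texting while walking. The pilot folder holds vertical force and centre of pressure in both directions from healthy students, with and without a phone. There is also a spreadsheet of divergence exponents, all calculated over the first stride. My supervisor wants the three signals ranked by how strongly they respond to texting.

The same one-stride window was used for all three signals, so my ranking could simply reflect which part of each curve was fitted. Vertical force stops rising steeply at around 0.5–0.75 stride, which puts plateau into its slope. Mediolateral centre of pressure continues for roughly 1.5–2 strides, and anteroposterior continues longer despite repeating every step. Both have been cut short, and scaling windows by period would not rescue them.

I will regenerate the mean log separation curves, y(t), and follow each until it flattens, since those timings are only approximate visual guides. Taking R = max(y) − y(0), I will fit from the first crossing of y(0) + 0.1R to that of y(0) + 0.9R. Overlays will show whether I have captured the steep section or whether a slow tail dominates and rules this approach out.

Only then will I rank the texting effects, with speed tested as a covariate. This fit is not known to be more reliable, so I will recommend a signal only if its lead survives small changes in thresholds and curve length.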